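A veterinary microbiologist would reasonably take a normal drug-target sequence as evidence of antibiotic susceptibility. In Mycoplasma bovirhinis, however, reference-based primers skip a divergent second copy of the gene, often the only copy mutated. Any test tailored to one version can return a convincing but incomplete answer.

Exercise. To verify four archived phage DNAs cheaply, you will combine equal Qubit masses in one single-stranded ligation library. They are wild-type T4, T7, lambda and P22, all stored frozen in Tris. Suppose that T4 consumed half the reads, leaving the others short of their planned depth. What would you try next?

Solution. One test is measuring several versions of a substance, and may miss part of an unfamiliar one. The dye matches the primers, and T4's glucosylated, hydroxymethylated DNA matches the divergent gene. Unmeasured T4 still enters the pool, so replacing the library kit would probably address the wrong step.

Qubit seems to underestimate this DNA threefold, and ligation recovers it quite well. An intended 1:1:1:1 mixture becomes 3:1:1:1, which accounts for half the reads. Avoid switching to multiple displacement amplification, which would nearly eliminate T4. Remove RNA and free nucleotides, check that T4's absorbance-to-dye ratio is unusually high, and repeat the ligation library with stocks balanced by absorbance.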